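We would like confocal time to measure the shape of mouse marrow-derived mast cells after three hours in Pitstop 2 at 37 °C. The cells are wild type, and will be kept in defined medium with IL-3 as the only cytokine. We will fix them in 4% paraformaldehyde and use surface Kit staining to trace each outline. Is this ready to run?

Your plan relies on a receptor staying put while just one uptake pathway is closed. That can fail when traffic finds an alternative, much as malaria parasites scavenge a replacement lipid when a drug stops them making their own. Constitutively active Kit can be lost under clathrin blockade, probably by diversion through rafts, although results are mixed and users with mutant lines should check theirs.

Diversion, however, requires a receptor that is being driven into the cell. Yours is wild type, and your medium lacks its ligand, stem cell factor, so it already stays at the surface. Go ahead as written: fix for 20 minutes, stain for Kit, and image treated and vehicle cells with the same settings.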